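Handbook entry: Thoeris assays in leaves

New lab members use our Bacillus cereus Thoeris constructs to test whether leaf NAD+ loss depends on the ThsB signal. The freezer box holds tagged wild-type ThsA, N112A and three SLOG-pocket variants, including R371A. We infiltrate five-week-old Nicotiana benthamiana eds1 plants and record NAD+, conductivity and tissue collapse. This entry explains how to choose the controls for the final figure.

1. Express every pocket variant alone beside wild-type ThsA alone. This is the decisive comparison, because SLOG apparently doubles as a brake, and pocket changes can make ThsA lethal without signal.
2. Include N112A, empty vector and constitutive SARM1 to define inactivity and strong depletion.
3. Repeat with BB-loop-activated ThsB and its catalytic-glutamate mutant, since unmodified ThsB stays silent without phage.
4. Use OD600 0.4 per strain, topped up to 0.8 with vector. Dilute producers until they have no effect alone, so that depletion reflects ThsA.
5. Sample NAD+ at 40 hours, leakage from day three and death on days five to six, because green tissue can still be depleted.
6. Confirm comparable protein levels, then label variants that out-deplete unstimulated wild type as autoactive. Reserve "signal-blind" for an unraised baseline with no producer response. Lower expression if NAD+ bottoms out, since that hides responses.
7. Add N112A to autoactive variants to confirm that catalysis causes the damage.
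8. Use N112A and wild type with dead ThsB as the figure's negative controls. Repeat these checks for new orthologs or hosts, because the evidence covers only this pairing.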